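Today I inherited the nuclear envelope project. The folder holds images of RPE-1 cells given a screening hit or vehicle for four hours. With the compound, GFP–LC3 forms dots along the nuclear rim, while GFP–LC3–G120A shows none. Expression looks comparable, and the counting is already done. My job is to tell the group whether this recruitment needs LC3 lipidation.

My first instinct is to say yes, but the mutation only disables the reporter. Endogenous LC3 still gets lipidated and could be winning the places on the envelope. I need to see what G120A does with that rival gone.

So I need ATG5 knockouts and their parental line, plus a blot showing no knockout LC3-II after chloroquine. I'll put each reporter into each line separately and run vehicle, compound and two hours of starvation. Starvation should move only normal LC3 in parental cells. I'll subtract each combination's own vehicle count, since p62 aggregates could inflate knockout numbers.

If both reporters reach the rim in knockouts, my answer is no. If only parental cells with normal reporter respond, and the knockout envelope looks sound, I can support yes. Normal reporter responding alone in knockouts would send me looking for leftover lipidation.

The evidence for masking is thin, so I'll check any knockout recruitment by extracting with saponin and blotting for compound-dependent retention of endogenous LC3-I, against a membrane protein loading control.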